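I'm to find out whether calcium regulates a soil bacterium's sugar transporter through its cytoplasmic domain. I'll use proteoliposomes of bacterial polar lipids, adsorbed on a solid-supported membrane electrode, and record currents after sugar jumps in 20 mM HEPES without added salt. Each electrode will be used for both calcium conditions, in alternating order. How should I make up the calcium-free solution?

Most people would worry about unequal vesicle loading between electrodes, but each one serves as its own reference.

What bothers me is defining a baseline by subtraction alone. Whatever else the missing component provides gets booked to the function under study. In fly muscle, the driver used to express a gene can itself reduce miniature synaptic responses, by an unknown route, and driverless controls pin that on the gene.

My calcium also provides counter-charge for anionic lipids. In low-salt uptake assays of a mitochondrial carrier, chelating it without replacement can abolish transport, apparently by destabilising the liposomes. Adsorbed vesicles might behave differently, but I suspect I'd see falsely calcium-dependent currents.

So I'll reconstitute with magnesium, and use 5 mM EGTA with about 1.5 mM free magnesium, matching the free level in the calcium solution and every rinse. The deciding check is a transporter lacking the cytoplasmic domain. It should give equal currents in both solutions. If it is silent without calcium, I'll titrate magnesium until its current plateaus, and only then compare the intact protein at that level.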